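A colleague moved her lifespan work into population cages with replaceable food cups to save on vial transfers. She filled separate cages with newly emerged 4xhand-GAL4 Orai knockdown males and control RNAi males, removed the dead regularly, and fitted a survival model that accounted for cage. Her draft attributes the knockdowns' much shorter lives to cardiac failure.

The attribution is premature, because this knockdown also deforms wings, probably by affecting the hand-expressing wing hearts. Food cups could then trap knockdowns selectively, which no cage term corrects. Wings can enlarge the deficit about two and a half times in vials, and she should keep some intact groups to learn the size in cages.

She should restart with both wings removed from every fly of both genotypes on eclosion day, handle them identically, and compare wingless median lifespans. A similar deficit with tinC-GAL4, which leaves wings normal, would support her claim.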